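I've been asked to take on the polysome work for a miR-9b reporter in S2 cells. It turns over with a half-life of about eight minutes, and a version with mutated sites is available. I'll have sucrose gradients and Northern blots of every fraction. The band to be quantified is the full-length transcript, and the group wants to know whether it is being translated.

An unstable microRNA reporter on S2 gradients makes me think about stopping transcription. That matters when the target is ribosome-bound decay fragments, which are faint with emetine alone and prominent after a short shutoff. For those, I'd start with a half-life of actinomycin D and ten minutes of emetine, using probes for both ends and the mutant control, and I'd leave open how much signal formed during emetine.

But I'm measuring the full-length band. It is readily visible with transcription running, and actinomycin D would only drain it. The ordinary comparison of translation inhibitors fits this job.

1. I'll split each reporter culture into matched portions and leave transcription on.
2. One portion gets emetine, which holds elongating ribosomes on their messages. The other gets harringtonine, which traps newly initiating ribosomes at the start codon while those already elongating run off.
3. After allowing time for runoff, I'll lyse both cold and spin identical gradients.
4. I'll inspect the absorbance traces. Polysomes should persist with emetine and largely collapse with harringtonine. If they don't collapse, I need to fix that treatment before interpreting the reporter.
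5. I'll extract every fraction, blot with a coding-region probe, and express each fraction's full-length signal as a share of the total across its gradient.
6. I'll reprobe for a well-translated housekeeping mRNA to see what a real shift looks like, and analyze the mutant reporter in the same way.

If the intact reporter moves from heavy to lighter fractions with harringtonine, that supports its being carried by elongating ribosomes. If it stays heavy while the housekeeping message moves, its position alone won't justify calling it translated.

I'll set up emetine against harringtonine, with no actinomycin D in either.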